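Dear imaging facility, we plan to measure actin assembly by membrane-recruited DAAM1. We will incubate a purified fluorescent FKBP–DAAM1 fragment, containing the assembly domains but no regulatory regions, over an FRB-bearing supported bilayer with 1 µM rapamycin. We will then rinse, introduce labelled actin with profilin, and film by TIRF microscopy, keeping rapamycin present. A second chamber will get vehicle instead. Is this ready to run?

Dear colleagues,

Most people would ask about formin autoinhibition, but your fragment lacks the regions responsible.

What made me pause was that the assay depends on a protein finding its anchor. Anything that detains it on the way can make a working protein seem dead. In cells, full-length DAAM1 responds poorly to rapamycin alone, probably because the existing actin network holds on to it. There, one has to dissolve the network with latrunculin, capture the formin and let actin regrow.

That kind of retention requires filaments to be present during recruitment. Your chamber has none at that stage, since the formin is purified and actin enters only after capture. The fragment can diffuse straight through the buffer to the bilayer.

Please go ahead as written, recruiting with rapamycin alone and starting the film as the actin goes in.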